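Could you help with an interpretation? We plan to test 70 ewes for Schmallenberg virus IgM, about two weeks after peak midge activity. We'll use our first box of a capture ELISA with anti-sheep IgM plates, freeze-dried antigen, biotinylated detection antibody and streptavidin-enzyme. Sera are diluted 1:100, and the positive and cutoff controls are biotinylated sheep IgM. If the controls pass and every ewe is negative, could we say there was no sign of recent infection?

You would be arguing from an absence of signal, backed by controls that have their tag attached in advance. Anything tagged beforehand can show up whether or not the machinery for finding the real target is working. Under those conditions, "nothing there" and "unable to see it" give identical results.

Your ewes' IgM must bind viral antigen, which must then bind the detection antibody. I would expect the controls to need neither. Should the antigen reconstitute badly or the antibody be too dilute, recently infected animals would read negative and you would wrongly clear the flock. I don't know that this product has such a fault. You can at least establish whether its controls would miss one, by comparing complete control wells with wells lacking both reagents. Signal in both sets means that they would.

As planned, you could call those results only unverified negatives. To say more, ask a veterinary reference laboratory for sheep serum independently confirmed to contain Schmallenberg IgM, ideally at a low but reproducible level. Put it and a negative serum in each run, after checking the new kit on 8 to 10 known sera of varying strength. Believe the ewes' negatives only when that positive is detected alongside them. If you can't obtain it, send the samples for testing by a validated assay.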